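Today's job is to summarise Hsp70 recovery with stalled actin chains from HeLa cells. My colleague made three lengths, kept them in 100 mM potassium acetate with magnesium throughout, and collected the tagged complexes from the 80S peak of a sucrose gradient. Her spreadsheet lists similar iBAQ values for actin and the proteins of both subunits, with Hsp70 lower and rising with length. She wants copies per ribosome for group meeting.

Both subunits are present in equal amounts, as I'd expect in that mild buffer. I would worry about purification creating Hsp70 sites if a harsh wash had removed the 40S and bared the face of the 60S. These are intact 80S particles, so that face is covered and the ordinary calculation will do.

I'll divide Hsp70's iBAQ by the average for large-subunit proteins and plot the three values. The rise is consistent with binding to the growing actin. I'll mention that some chaperone probably dissociated on the gradient, so cellular occupancy may be higher.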